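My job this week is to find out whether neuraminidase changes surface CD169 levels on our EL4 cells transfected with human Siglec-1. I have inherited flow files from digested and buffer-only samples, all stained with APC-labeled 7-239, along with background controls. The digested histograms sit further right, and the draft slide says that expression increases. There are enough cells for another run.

I cannot support that slide yet. The cells' own sialic acids can keep even nanomolar 7-239 off Siglec-1, so I would expect digestion to brighten it at constant receptor number. I need 7D2, which is also a blocking clone but largely insensitive to this masking.

I will stain with each in separate tubes and calculate digested-to-buffer ratios from background-corrected medians. If only 7-239 rises appreciably, I will write "more accessible." If both do, I will check abundance by surface biotinylation and immunoblotting. The precedent is thin, so I will repeat the run.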